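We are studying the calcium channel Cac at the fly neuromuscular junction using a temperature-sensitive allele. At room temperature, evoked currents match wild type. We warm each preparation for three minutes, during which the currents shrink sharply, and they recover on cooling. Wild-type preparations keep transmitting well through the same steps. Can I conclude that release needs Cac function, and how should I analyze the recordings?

Yes, and an ordinary paired analysis will do. Attribution becomes difficult when a release component is depleted for days, as with RNAi, because the mRNA and protein of its partners can decline too. Those partners then have to be measured before the phenotype is assigned to one gene.

Your currents start out normal, fall within three minutes and recover. That is too quick for altered gene expression to drain and refill the synapse's supply of partner proteins. Each preparation also provides its own baseline, so a partner expression panel is unnecessary.

Average the evoked amplitudes before warming, during warming and after cooling. Divide the warm and recovery values by that preparation's baseline. Compare the warm-to-baseline ratios between mutant and wild type, which accounts for the general effect of temperature, and give the difference with its confidence interval. Treat each animal as one replicate, and show the recovery to rule out rundown. You can then report that acutely impairing Cac reduces evoked transmission.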